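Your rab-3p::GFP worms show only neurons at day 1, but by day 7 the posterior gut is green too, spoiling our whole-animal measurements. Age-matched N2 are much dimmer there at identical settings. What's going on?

Most likely the transgene itself is making GFP in the gut. Although neuronal in young adults, rab-3 reporters can turn on in the intestine from about day 5, most strongly at the posterior end. Multicopy arrays using the unc-54 3' UTR are also prone to expression there. Your dimmer N2 controls argue against ordinary autofluorescence.

1. Look at day 7 animals at 40x in the green, red and DAPI channels. Smooth cytoplasmic or nuclear signal seen only in green points to real GFP. Check the construct map for the UTR and any intestinal co-injection marker.
2. If the signal is instead granular and appears in several channels, this strain may accumulate more autofluorescence than N2. Use a narrow GFP bandpass filter and outcross the line.
3. If it's still unclear, feed gfp RNAi from L4. The gut responds well and most neurons don't, so real intestinal GFP should fade while autofluorescence stays.

For your current data, measure a fixed head region covering the nerve ring and ending before the intestine, and subtract the same region in age-matched N2. That should rescue existing images, whereas whole-animal N2 subtraction won't remove ectopic GFP.

If you need whole-animal readings, switch to an endogenous neuronal knock-in, or a single-copy reporter with another promoter, such as rgef-1p, and the rab-3 or tbb-2 3' UTR. Changing only the UTR or copy number may not help if the promoter is responsible. Either option will be dimmer, so check brightness and gut signal on days 1, 7 and your oldest time point before committing a cohort.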